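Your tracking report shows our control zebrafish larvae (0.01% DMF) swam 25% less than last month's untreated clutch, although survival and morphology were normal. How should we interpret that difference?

It is most likely ordinary variation between clutches and test days. A 25% difference is common in larval zebrafish, and because clutch, date and solvent all changed together, you can't attribute it to DMF. An effect at 0.01% is unlikely, although normal survival and morphology don't exclude one.

Check that larval age, time of day, temperature, plate format, acclimation and tracking thresholds matched. Then look at individual tracks. A few motionless larvae suggest uninflated swim bladders or tracking failures, whereas a shift across the whole group fits a clutch or conditions effect. If the controls fall within your historical range and respond normally to a switch from light to dark, carry on, comparing treatments with their own concurrent DMF controls.

To settle the solvent question, split one clutch between untreated medium and 0.01% DMF, with about 24 to 32 larvae each, randomised across the same plate. Track at 5 days post fertilisation and 28 °C after 20 to 30 minutes of acclimation, and repeat with three clutches, treating clutch as a block in the analysis. If DMF consistently lowers activity, reduce it to 0.002% or validate DMSO instead.

Keep both controls on future plates, and express activity relative to each plate's vehicle control so that runs are easier to compare.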